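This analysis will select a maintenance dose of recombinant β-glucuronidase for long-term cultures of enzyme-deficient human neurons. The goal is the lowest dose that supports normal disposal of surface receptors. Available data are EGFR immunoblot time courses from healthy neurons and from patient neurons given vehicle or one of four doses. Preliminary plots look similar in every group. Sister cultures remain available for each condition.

The obvious choice is the lowest dose with normal EGFR loss, but even vehicle meets that standard. Neurons can clear EGFR while needing enzyme to degrade the raft-dependent receptor CAR.

We will therefore also stimulate sister neurons with its ligand, recombinant canine adenovirus type 2 fiber knob, and chase until healthy cells lose roughly half their CAR. Progenitors could hide the defect and will not be substituted. We will calculate actin-normalized CAR as a percentage of baseline. Because supporting evidence is limited, we will first confirm a deficit with vehicle, then select the lowest dose at which both receptors clear normally.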